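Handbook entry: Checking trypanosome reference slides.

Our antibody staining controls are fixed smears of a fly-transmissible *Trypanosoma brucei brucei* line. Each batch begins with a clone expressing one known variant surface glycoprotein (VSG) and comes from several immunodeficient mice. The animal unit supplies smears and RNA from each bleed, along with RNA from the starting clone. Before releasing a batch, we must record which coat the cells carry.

Most people would sequence one pooled sample and accept the top database match. That identifies only the dominant coat. Trypanosomes switch spontaneously, so new coats can accumulate beside the original in a host without antibodies.

1. Type the starting clone by VSG RT-PCR, because every later comparison needs a reference. Use RNA, since genomic DNA also contains silent VSG genes.
2. Test each mouse and bleed separately, because pooling hides which samples are mixed.
3. Run cut and uncut amplicons beside the reference, and inspect the sequencing traces. Extra bands after complete digestion, or overlapping peaks, suggest additional coats.
4. Resolve doubts by sequencing amplicon clones. The chance that n clones include a variant at fraction f is 1 − (1 − f)^n, so catching a 5 percent variant with 95 percent probability takes about 60.
5. Choose the earliest bleed with enough cells, because variants have had less time to accumulate. Establish the timing from serial samples, since lines differ greatly in switching rate.
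6. Release only batches meeting the assay's purity requirement, and confirm by staining, because the slides are controls for protein.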